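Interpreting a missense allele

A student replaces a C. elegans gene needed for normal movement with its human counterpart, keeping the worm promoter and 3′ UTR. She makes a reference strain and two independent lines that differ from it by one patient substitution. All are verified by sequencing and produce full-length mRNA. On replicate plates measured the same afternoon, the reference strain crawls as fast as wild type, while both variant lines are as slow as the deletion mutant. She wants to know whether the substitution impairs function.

Such data arise when a substitution reduces a protein's activity or abundance. Human cDNAs between native worm flanks can sometimes mimic a null despite being transcribed, which calls for trying GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. That concern applies when the reference sequence also fails. Here the reference restores movement in the same layout, so the design is adequate. The student should keep her strains, compare variant with reference using plates as replicates, and report loss of function in this assay.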